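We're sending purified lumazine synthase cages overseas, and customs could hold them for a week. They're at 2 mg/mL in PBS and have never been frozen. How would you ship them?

I'd ship them as a liquid at 2 to 8 °C. Lumazine synthase cages are generally robust, and the Aquifex version should comfortably survive a week at room temperature if sterile. Dry ice could run out in customs, and PBS acidifies as it freezes.

Filter at 0.22 µm through a low-binding membrane and nearly fill several sterile screw-cap tubes to limit sloshing. Add 0.02% sodium azide unless they're going into cells or animals. Seal them in a bag with absorbent, inside an insulated box with refrigerated gel packs and a temperature logger.

If they're engineered or carry antigen or cargo, first hold an aliquot at 30 to 37 °C for a week and compare it with fridge stock by SEC or DLS. If that fails, test a freeze and thaw in 20 mM HEPES, 150 mM NaCl and 10% sucrose, pH 7.5, then ship frozen with a courier that replenishes dry ice.

Send them on a Monday with an accurate description, such as "purified non-infectious recombinant protein for research use", and have the recipient confirm the import paperwork beforehand. Keep half the batch, and include your SEC trace so they can spin down an aliquot and compare on arrival.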